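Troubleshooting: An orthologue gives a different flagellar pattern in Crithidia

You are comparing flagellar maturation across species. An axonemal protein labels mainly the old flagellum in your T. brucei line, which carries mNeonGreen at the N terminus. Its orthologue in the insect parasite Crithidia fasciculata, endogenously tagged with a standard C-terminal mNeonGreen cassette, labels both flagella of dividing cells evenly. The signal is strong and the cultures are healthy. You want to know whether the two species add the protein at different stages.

The tagged terminus changed along with the species. In T. brucei, C-terminal tagging can abolish enrichment in the old flagellum while leaving axonemal targeting intact. The cassette displaces the 3′ UTR, which often governs expression in trypanosomatids, and the tag may also upset interactions that postpone entry. Neither explanation has been tested, and the effect need not carry over to other species, so check it directly.

To do so, build a Crithidia line with N-terminal mNeonGreen and its own 3′ UTR. Select dividing cells whose new flagellum is clearly the shorter. For both Crithidia lines, subtract background, express each flagellum's signal per micrometre, and plot new divided by old against the new flagellum's length.

If both lines stay close to one, incorporation during growth is supported and a species difference becomes credible. If only the N-terminal line favours the old flagellum, suspect that the original construct hid late addition. Either fusion could be at fault, so decide by immunostaining the untagged parent strain. Until then, describe even labelling as a property of the C-terminal fusion.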